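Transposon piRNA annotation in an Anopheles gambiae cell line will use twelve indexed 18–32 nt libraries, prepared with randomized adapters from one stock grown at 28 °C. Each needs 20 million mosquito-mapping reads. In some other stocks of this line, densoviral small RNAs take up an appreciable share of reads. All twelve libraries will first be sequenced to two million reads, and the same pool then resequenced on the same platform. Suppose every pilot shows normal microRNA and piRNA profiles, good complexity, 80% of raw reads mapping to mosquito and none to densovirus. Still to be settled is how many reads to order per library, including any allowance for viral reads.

The order depends on the fraction of raw reads that end up mapping to mosquito. At the observed 80%, a target of 20 million requires 25 million raw reads per library. Because that percentage is based on raw reads, it already accounts for adapter dimers, inserts discarded after trimming and unmapped sequence. Those losses should not be charged twice.

Densovirus could consume capacity in an infected stock, but the relevant material here is the finished pool. Twelve pilots total 24 million reads without a viral match, and resequencing samples the same molecules. Any later change in the culture cannot reach libraries already made. Greater depth might reveal a few viral reads, but not an appreciable share. Even a divergent virus missed by the reference would already sit within the unmapped 20%, leaving the calculation unchanged.

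Deeper sequencing could bring diminishing returns if the libraries held few distinct molecules. However, complexity is good, the piRNA profiles are normal, and repeated sequences are expected among abundant small RNAs. The requirement is also stated in mapping reads, whose proportion does not fall as depth increases. A shift in insert representation between runs is similarly unlikely to matter, since the size range is narrow and the platform is unchanged.

Unequal representation of indexes affects how many reads each library receives. Here, each has been piloted to two million reads from the very pool that will be loaded again, so its share should carry over closely. Random counting variation is negligible at this depth, and modest variation in delivery can be absorbed by retaining the pilot data, which are valid reads from the same libraries.

The order will therefore be 25 million raw reads per library, or 300 million for the pool, with no allowance for viral reads. Combined with the pilot, this should provide about 21.6 million mosquito-mapping reads each, roughly 8% above the requirement. Confidence is high, because the estimate comes directly from the material to be sequenced.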